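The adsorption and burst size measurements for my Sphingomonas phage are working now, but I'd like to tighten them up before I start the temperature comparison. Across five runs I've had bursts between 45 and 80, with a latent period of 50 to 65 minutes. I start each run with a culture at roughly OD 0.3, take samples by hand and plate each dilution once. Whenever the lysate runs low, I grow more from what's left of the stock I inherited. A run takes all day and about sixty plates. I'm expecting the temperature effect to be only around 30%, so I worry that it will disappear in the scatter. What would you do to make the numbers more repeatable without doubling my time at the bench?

I'd run the temperatures side by side from one culture and compare them within each day, so that day-to-day variation largely cancels. Your scatter is ordinary for this assay, but it could hide a 30% effect in unpaired runs.

- Make one large lysate from a purified plaque, enough for the whole study, and freeze master aliquots. Repeatedly regrowing an aging stock adds batch differences.
- Start the host from frozen stock, with the same overnight timing and dilution, and harvest at OD 0.28 to 0.32.
- Adsorb for five minutes at an MOI of about 0.01, wash, and dilute at least 1,000-fold into flasks already in their water baths. Splitting after adsorption isolates the effect on intracellular growth, so test adsorption separately.
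- Move your plates to where the burst is calculated. Plate two early and three plateau samples in duplicate, aiming for 50 to 200 plaques, and subtract free phage from the early count.
- Follow the rise with 10 µL spot titers every five minutes, keeping each temperature to about thirty plates. Pilot the colder condition first, since its plateau will probably come later.

Do three paired days to estimate the scatter in the log burst ratios, then fix the total number of runs. If the ratios vary by about 15%, five or six days should be enough.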